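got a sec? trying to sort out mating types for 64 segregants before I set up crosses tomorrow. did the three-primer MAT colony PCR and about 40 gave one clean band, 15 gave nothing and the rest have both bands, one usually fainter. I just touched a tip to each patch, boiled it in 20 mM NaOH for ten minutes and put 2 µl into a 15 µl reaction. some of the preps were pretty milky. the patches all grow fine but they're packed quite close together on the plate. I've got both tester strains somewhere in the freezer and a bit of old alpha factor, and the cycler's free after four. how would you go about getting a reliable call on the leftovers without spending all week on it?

I'd rerun the 24 leftovers at four with much less template, and get the testers out now as an independent check. Milky preps mean too many cells, which probably explains the blanks. The double bands are most likely carryover from neighbouring patches, so don't just call the stronger band.

Take a barely visible speck from the centre of each patch into 30 µl of 20 mM NaOH, so it's only faintly cloudy. Heat for ten minutes, spin hard, and use 1 µl of supernatant per 15 µl reaction for 35 cycles. For the blanks, a 1:10 dilution of the spun old preps may be all you need. Include a known a, a known alpha and a water control, since bands in the water would point to contaminated reagents. That should give you most of the calls tonight.

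Also streak the nine or so doubles for single colonies today, because a mixed patch is no good for crossing whatever the PCR says. Retype a colony from each in two days. One that still gives both bands is probably diploid, from neighbours mating or a dissection slip, and I'd drop it.

Patch the testers thickly on YPD today. Tomorrow, mix each segregant with each tester on well-spaced spots, leave for six hours or overnight, and replica plate to medium on which only diploids grow. That's minimal medium for the usual testers, provided your segregants carry a complementing auxotrophy. You'll have the answer a day or two later, and mating with the a tester means alpha. I'd include all 64, as it's little extra work. If the markers don't suit, look for zygotes after four or five hours.

Skip the old alpha factor, since a negative would be ambiguous. Go ahead with tomorrow's crosses for the clean calls, and cross any essential unknowns to partners of both mating types, keeping whichever gives diploids.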